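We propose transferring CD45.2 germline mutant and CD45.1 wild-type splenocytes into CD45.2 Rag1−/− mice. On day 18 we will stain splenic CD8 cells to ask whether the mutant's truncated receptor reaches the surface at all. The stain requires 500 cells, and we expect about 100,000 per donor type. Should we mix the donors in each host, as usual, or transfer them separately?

Review: The reference is a standard stock, and such stocks can contribute effects of their own, much as a protein-production cell line can make a defective receptor appear functional. In these hosts, CD45.1 CD8 cells can outnumber even wild-type CD45.2 cells two- to tenfold while CD4 and B cells stay level. A claim about competitive fitness would therefore need a matched wild-type baseline.

However, that skew misleads only when abundance is the evidence. This proposal asks whether a protein is detectable on mutant cells, and a tenfold shortfall would still leave twenty times the number required.

Mix the donors as usual, halving the recipients needed. Stain both populations in one tube, gate by CD45 allele, and read the receptor signal.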